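# Adding an RNA-label loss usually fails to improve label transfer to ATAC cells

When you transfer cell type labels from scRNA-seq to scATAC-seq through a joint embedding, it is natural to add a classifier loss on the known RNA labels. You might expect this to help, or at least do no harm. For most deep-learning integration methods, it brings no clear gain on shared cell types, and it lowers GLUE's accuracy, with or without paired data. For about half of methods, it also makes predictions more confident on ATAC-only types, for which every available label is wrong.

One guess is that the loss shapes the embedding around RNA distinctions that ATAC cells do not follow, but it could instead be badly weighted against the method's own loss.

The pattern holds in human and mouse tissues for a linear classifier on the latent space, trained with cross-entropy. Whether it extends to tuned weights, nonlinear or contrastive supervision, or training with some ATAC labels isn't established. Supervision is still the right choice for scDML, which gains substantially from it.

Otherwise, default to unsupervised integration, then fit a k-nearest-neighbor (kNN) classifier with k = 30 to the embedded RNA cells. On shared types, this is better or not detectably worse than supervision for nearly all methods. Without paired data, use GLUE or bindSC. With kNN, both rank among the most accurate methods far more often than the semi-supervised scJoint, although they differ from it in more than supervision. On difficult datasets, even the best method labels cells poorly.

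If you have good paired RNA–ATAC data from the same tissue, use Bridge or GLUE's paired mode, which are the most accurate overall. They can lose that lead on datasets whose paired ATAC cells have only about a thousand features or fewer, though sparsity isn't established as the reason.

Even without supervision, GLUE, bindSC and Bridge handle ATAC-only types poorly. If those types matter, it may help to run scGCN first and manually annotate cells with diffuse, low-confidence predictions.

Before adopting supervision, check it on an annotated ATAC dataset, or on multiome data with the pairing hidden. Compare a loss weight of zero with a few nonzero weights over several seeds, using the same kNN readout. Score balanced accuracy on held-out ATAC cells, preferably from separate donors. This comparison guides the choice whichever explanation is right.

If a nonzero weight beats zero by more than the variation between seeds, use it after checking for overconfidence on ATAC-only types. If none does, stay unsupervised.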